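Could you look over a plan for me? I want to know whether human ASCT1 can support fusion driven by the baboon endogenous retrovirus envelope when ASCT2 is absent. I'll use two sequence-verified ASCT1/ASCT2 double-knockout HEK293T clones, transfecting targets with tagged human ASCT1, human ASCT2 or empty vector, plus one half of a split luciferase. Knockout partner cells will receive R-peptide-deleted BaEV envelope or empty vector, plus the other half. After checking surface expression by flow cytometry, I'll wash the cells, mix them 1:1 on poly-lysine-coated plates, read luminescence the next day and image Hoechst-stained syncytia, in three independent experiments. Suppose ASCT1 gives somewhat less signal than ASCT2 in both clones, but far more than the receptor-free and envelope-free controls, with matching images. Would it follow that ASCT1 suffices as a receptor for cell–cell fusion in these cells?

Suppose we have that result in hand and try to explain it without ASCT1 acting as a receptor. The obvious candidate is leftover ASCT2, since ordinary HEK293T cells express it. Here both partners are knockouts, and any residual receptor or alternative route should also operate in the empty-vector targets. A large increase over those targets, in two verified clones, makes that explanation unlikely.

A split reporter also depends on its halves meeting only when the intended cells fuse. Could leftover transfection complexes or material from dying cells bring them together? Washing reduces carryover, the controls experience the same handling, and neither process would readily produce matching multinucleated syncytia. HEK293T clumps can resemble syncytia, but clumping alone would not reconstitute luciferase. The two readouts therefore cover each other's weaknesses.

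Next, consider the envelope. Removing the R peptide makes BaEV highly fusogenic, so ordinary producer cells could fuse with each other before mixing. Using knockout partners removes the receptors needed for that, and also avoids receptor interference within those cells. The truncation bypasses a normal restraint on fusion, but receptor dependence is tested directly by the receptor-free control. Since viral maturation normally removes this peptide, it is a reasonable form to use.

Finally, transfected ASCT1 may be more abundant than the native protein, and the tag could affect its behaviour. Those points would matter for claims about endogenous levels or relative receptor efficiency, but they do not undermine sufficiency in these cells. Flow cytometry confirms surface delivery, and a somewhat lower signal than ASCT2 need not mean an intrinsically poorer receptor. Other host factors may contribute, but they are part of the stated cellular setting.

I would go ahead as planned, and I see little risk in your reading. With that outcome, we could be quite confident that expressed human ASCT1 suffices as a receptor for cell–cell fusion driven by R-peptide-deleted BaEV envelope in HEK293T cells lacking ASCT2.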